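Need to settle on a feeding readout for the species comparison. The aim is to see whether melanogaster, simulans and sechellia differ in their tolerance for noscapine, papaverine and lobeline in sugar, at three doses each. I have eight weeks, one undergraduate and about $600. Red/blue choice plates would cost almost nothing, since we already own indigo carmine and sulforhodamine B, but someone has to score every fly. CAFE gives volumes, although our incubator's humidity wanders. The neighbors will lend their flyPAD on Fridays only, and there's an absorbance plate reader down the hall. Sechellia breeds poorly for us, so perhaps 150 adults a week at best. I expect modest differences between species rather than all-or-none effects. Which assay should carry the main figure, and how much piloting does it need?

I'd build the main figure on no-choice dye intake, read on the plate reader, after two weeks of piloting. Sechellia numbers decide it: nine treatments plus a sugar control leave 15 flies per condition each week. Over five weeks, that gives only about two choice plates per condition, but up to 15 pools of five flies for absorbance, a much better chance of resolving modest differences.

Start with about 18 hours of starvation on water, then allow 30 minutes on 1% agarose with 50 mM sucrose and 1 mg/ml sulforhodamine B. Freeze immediately to limit excretion, homogenize each single-sex pool in 250 µl of buffer, spin, and read at 565 nm against a standard curve. Subtract blanks from undyed flies of each species. Express intake relative to that species' same-day sugar control, since size and appetite differ.

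Use week one to check signal, linearity and doses with melanogaster, trying roughly 0.1, 1 and 3 mM. Spin each dye and alkaloid mixture to check for precipitation, since these alkaloids can pair with anionic dyes, and noscapine and papaverine dissolve poorly near neutral pH. Use hydrochloride salts and match pH across foods. In week two, find starvation times that give reliable feeding with few deaths in all three species, as sechellia may need less. Then run five weekly blocks containing every condition, with sexes balanced, leaving one week spare. Test the species by dose interaction, with pools as replicates and week as a block. Start expanding sechellia now, and spend the money on alkaloids and pestles.

Use flyPAD Fridays to confirm the clearest difference, or as the fallback with fewer doses if sechellia's dye signal is too weak. Choice plates would be better for preference with plentiful flies. If you run any, always put papaverine in the red food and check dye bias on sucrose-only plates, since papaverine makes indigo carmine less visible over time, which can hide feeding. I'd skip CAFE because variable evaporation could swamp your effects.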